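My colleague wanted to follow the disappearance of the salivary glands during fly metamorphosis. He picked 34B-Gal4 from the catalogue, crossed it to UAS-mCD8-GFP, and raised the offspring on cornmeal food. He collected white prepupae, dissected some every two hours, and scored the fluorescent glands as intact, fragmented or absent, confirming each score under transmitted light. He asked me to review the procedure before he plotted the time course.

The procedure is sound. Trouble with 34B arises when it drives hid to remove the glands: no larvae survive, presumably because essential cells elsewhere die too. That job needs GawB-derived hsp70-Gal4, kept below 30°C, with moist yeast paste as food. His cross, however, expresses only a membrane label, and the glands disappear through normal development. Any labelling elsewhere would be harmless, and he has identified the glands by their anatomy. He should keep his driver and plot the fraction in each category against hours after puparium formation, as he intended.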